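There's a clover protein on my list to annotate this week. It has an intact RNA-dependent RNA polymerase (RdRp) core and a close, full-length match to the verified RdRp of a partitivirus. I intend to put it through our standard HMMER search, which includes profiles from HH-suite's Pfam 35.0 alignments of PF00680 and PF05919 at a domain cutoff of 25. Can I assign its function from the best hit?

Those two accession numbers make me pause briefly. When their profiles are used at this cutoff to trawl big collections of unknown proteins, the bulk of the catch resembles reverse transcriptases (RTs). If a profile hit were my only evidence, I would have to compare the protein against RTs before calling it viral.

But I have much more than that here. The catalytic core is intact, and the protein closely matches a verified viral RdRp from end to end. An RT can share enough of the polymerase region to pass a lenient threshold, but it would not give me that combination. The identification doesn't rest on the name of a Pfam family at all.

So there is no ambiguity for a separate RT profile to resolve, and building trees from the source alignments would not change my answer. I'll run the standard search, accept the ordinary best hit, and enter the protein as a viral RdRp, citing the core and the partitivirus match as support.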